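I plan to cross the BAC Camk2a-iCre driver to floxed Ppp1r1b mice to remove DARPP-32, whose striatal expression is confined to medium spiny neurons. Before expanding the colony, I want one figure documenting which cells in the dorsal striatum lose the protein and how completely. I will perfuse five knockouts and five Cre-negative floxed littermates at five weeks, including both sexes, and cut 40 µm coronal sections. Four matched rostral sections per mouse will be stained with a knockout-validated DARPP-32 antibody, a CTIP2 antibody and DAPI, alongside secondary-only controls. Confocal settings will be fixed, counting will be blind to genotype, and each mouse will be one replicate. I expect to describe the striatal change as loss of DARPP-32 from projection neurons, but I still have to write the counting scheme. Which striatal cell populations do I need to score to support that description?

Since striatal DARPP-32 is confined to medium spiny neurons, they are the only cells there that can lose it. Cre might also be active in some interneurons, but deleting a gene they do not express would leave my staining unchanged. Scoring cholinergic cells, parvalbumin cells or glia would therefore add nothing to this description.

What I do need is a way to recognise projection neurons once DARPP-32 has gone, and CTIP2 provides that. It marks both direct and indirect pathway neurons, and I have little reason to expect it to depend on DARPP-32. The same counts will give me CTIP2 cell density, so substantial loss of the cells or the marker would show up against the littermates.

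Is five weeks long enough? Camk2a-driven recombination builds after birth, and existing protein must then decay, so some positive cells could simply be late. Waiting would help only until the cells that express enough Cre had cleared their protein, and would do nothing for those the driver misses. One age cannot separate these possibilities, but it can document the extent of loss at five weeks, which is all I will claim.

Could pooling hide a spared pathway? Each makes up roughly half of the projection neurons, so nearly complete loss would necessarily involve both. Partial loss would leave the split unknown, yet I could still accurately report loss from that percentage of projection neurons. I would need subtype markers only to claim that the pathways were affected equally or selectively.

The likelier counting error comes from the neuropil, where processes of spared neurons could make an empty cell body look positive. The validated antibody and secondary-only sections cover specificity and background, but they do not address this overlap, which projecting a 40 µm stack would worsen.

I am confident the planned stains are enough, so I will go ahead and score one population, the CTIP2-positive cells of the dorsal striatum. I will select them in the CTIP2 and DAPI channels, then call each soma DARPP-32 positive or negative in a single optical plane through its nucleus. The figure will show the percentage positive for each mouse, knockouts beside littermates.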